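When does a gentle assay give a false negative? Some mutant zebrafish stay near the bottom of a tank open to the room, a sign of anxiety. Enclose the tank and they can pass for normal, possibly because the exposure that disturbs them has gone.

Likewise, a peptide that frees sodium channels from their tether lowers conductance in injured or sensitized neurons but seems inactive in undisturbed ones, probably because tethering matters most when extra channels arrive at the surface. Each mild test omits the circumstance that brings the effect out.

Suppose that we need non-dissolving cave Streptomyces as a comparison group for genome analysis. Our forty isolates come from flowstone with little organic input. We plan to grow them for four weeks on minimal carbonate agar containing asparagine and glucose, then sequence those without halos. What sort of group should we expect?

Membership rests on doing nothing in one favourable environment, where a dormant ability looks just like an absent one. The fed colony corresponds to the enclosed fish or undisturbed neuron. Expect a large group, in which many strains, perhaps most, can actually dissolve carbonate. The genome comparison would be built on wrong labels.

Specifically, glucose can suppress clearing on minimal agar, although it favours clearing on dilute nutrient agar. The suppression is unexplained. Assign strains as follows.

1. Prepare minimal agar with 2 g/l CaCO₃ and no added sugar.
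2. Prepare a matching batch with 5 g/l glucose.
3. Spot every isolate on both, and incubate with blanks for four weeks at 28°C.
4. Select only strains that grow but clear neither, and label them as showing no detectable dissolution on these media.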